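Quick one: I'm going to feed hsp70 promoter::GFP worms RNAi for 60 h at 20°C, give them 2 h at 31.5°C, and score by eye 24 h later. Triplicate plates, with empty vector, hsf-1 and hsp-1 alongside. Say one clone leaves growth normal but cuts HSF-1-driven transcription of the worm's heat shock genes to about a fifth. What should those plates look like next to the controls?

What you're scoring is GFP accumulated from a transgene, which is one step removed from the worm's own heat shock genes. A knockdown can dim a reporter through array silencing or an effect on GFP itself while leaving those genes alone. But your clone really does reduce HSF-1-driven transcription, and the reporter's promoter depends on that same factor. To hide the drop, the clone would need a second, transgene-specific effect that raised GFP roughly fivefold, and nothing here suggests one.

So expect normally grown worms that are clearly dimmer than empty vector on all three plates. The vector worms should be bright green, especially in the spermatheca and intestine. The hsf-1 worms should be faint to nearly dark, and your clone should look much closer to those, probably with some glow left in the tissues that normally induce most strongly. Neurons may keep some signal in both, since they respond poorly to feeding RNAi. The hsp-1 plates go the other way: losing that Hsp70 releases HSF-1, so those worms should be green even before the shock and remain bright afterwards, and they may be small or sickly.

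GFP is stable enough that the difference will still be there at 24 h. You won't be able to read off "a fifth" by eye, but with the same illumination and magnification you should comfortably score the clone as reduced induction.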